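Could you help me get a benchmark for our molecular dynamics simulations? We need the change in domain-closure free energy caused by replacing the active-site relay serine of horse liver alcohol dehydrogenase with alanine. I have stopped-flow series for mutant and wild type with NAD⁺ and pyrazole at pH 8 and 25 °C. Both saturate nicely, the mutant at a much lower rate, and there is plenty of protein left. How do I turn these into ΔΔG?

The customary route treats the pyrazole plateau as closure, but bound pyrazole must still lose a proton and form an adduct. That chemistry is first-order, so excess pyrazole cannot hurry it, and your substitution may have made it the slowest step. You could end up tuning a force field to a proton-transfer defect. Here is what I would do.

1. Most importantly, add trifluoroethanol, which deprotonates without making an adduct, and caprate, which arrives ionized. Closure that precedes trapping must have identical constants with all three.

2. Monitor tryptophan fluorescence at 320–340 nm, exciting at 295 nm. Push enzyme against NAD⁺ plus trap, starting around 2 µM sites, 0.05–1 mM NAD⁺ and 4–30 mM trifluoroethanol. Do this for both proteins.

3. With A as cofactor and L as trap, fit k_obs = k_lim[A][L]/(K_ia·K_L + K_A[L] + K_L[A] + [A][L]). Omit the K_ia term if undetermined, and use a hyperbola if [L] has no effect.

4. Compare k_lim and k_lim/K_A between proteins, trap by trap. A large loss unique to pyrazole implicates its chemistry. If the traps agree, your existing assay stands.

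5. Follow proton release at 559 nm with 10 µM phenol red in nearly unbuffered sodium sulfate under nitrogen. A slow, trap-specific rate that matches it and rises with pH indicates ternary-complex deprotonation.

6. Globally fit the fastest trap's curves by numerically integrating cofactor binding, closure, trap binding and deprotonation, with a fluorescence factor per species. Check the implied dissociation constants against steady-state values, and reject models needing very different closure constants for different traps.

7. Calculate K = k_close/k_open and ΔΔG = −RT ln(K_mutant/K_wild-type).

Each tenfold error in that ratio costs about 1.4 kcal/mol. Label the benchmark model-dependent, because it assumes traps bind after closure, and your fastest trap may still partly limit the rate.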